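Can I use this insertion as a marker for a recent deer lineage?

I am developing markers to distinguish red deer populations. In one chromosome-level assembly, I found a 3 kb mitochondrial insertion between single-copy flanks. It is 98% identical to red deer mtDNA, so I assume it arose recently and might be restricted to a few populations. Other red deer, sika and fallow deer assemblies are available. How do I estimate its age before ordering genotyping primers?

First find out whether the other assemblies also give 98%. Mitochondrial reads are so plentiful that an assembler or polisher may write their bases into an old insertion while leaving its location correct. Something really 90% identical would then seem about a fifth of its age, and your marker might be fixed in every herd. This explanation has not been directly demonstrated, and many high identities are real, so test yours.

Search each independent assembly with the flanks and extract what lies between them. Align all copies to the same mitogenome, joined to itself to allow for circularity, and compare identities. Be suspicious if yours exceeds the rest by several points, especially the other red deer. Settle any conflict with raw long reads or amplicons anchored in the flanks.

Once the sequence is corroborated, reconstruct an ancestral deer mitogenome of age T, leaving out the control region. For a recent insertion, age is (1 − f) × T, where f is the share of ancestral-to-modern differences at which it carries the modern base. Quote a range. I would believe it is young if independent copies agree and close relatives have flanks that join without it.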